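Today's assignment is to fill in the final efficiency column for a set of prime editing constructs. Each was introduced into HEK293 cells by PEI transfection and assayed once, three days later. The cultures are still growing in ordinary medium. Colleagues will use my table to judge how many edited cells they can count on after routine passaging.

Copying the existing values across would probably promise too much. An edit stays in its lineage, but that lineage can lose ground. Cells that got enough plasmid to edit likely also got enough PEI to slow or kill them, so I expect lower percentages next week, even from neutral edits.

I'll label these values as early and assay every three days until they stop moving. The table will show late fractions from a common day, plus each late-to-early ratio.

Since the toxicity explanation is unproven, I want a control. After sorting and recovery, edited cells will go 1:1 against unedited cells, and separately against the parental line, for twelve days. If they keep pace, I have no reason to blame the edit.

Anyone needing more cells should try less toxic transfection, then an integrated editor under continuous selection. I'll add a footnote to build that with CAG, as CMV can disappoint in the genome, and to confirm the editor is expressed before rejecting a guide that looks weak after a week.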